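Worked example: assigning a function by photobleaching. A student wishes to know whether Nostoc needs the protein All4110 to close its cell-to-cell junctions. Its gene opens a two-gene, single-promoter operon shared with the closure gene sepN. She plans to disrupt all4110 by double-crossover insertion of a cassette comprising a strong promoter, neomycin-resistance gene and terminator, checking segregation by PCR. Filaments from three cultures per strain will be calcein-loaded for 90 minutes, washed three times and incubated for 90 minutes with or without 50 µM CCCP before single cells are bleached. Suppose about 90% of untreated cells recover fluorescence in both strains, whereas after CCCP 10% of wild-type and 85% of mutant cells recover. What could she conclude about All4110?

I'll start with what recovery means: calcein is entering the bleached cell from its neighbours through open junctions. CCCP takes the wild type from 90% to 10% but leaves the mutant at 85%, so the mutant makes working junctions and largely fails to close them.

What has that strain actually lost, though? The only native promoter lies ahead of all4110, so transcription must cross the insertion to reach sepN. I might hope that the cassette's strong promoter would drive sepN, but its terminator stands in the way, and in the reverse orientation that promoter points away from sepN. A substantial loss of SepN is therefore likely, and since SepN is needed for closure, that alone could explain the entire result. PCR showing complete segregation says nothing about sepN expression.

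Could an unrelated mutation be responsible instead? It would have to hit the closure machinery by chance, which seems remote beside a polar effect built into the construct.

So I think she could conclude only that the insertion impairs CCCP-induced closure. She would probably get these numbers even if All4110 had no role in it. To find out, she should make a markerless in-frame deletion of all4110, preserving sepN's ribosome-binding site, and confirm that SepN is still made. Alternatively, she could supply each gene separately to the insertion mutant. Rescue by sepN alone would show that All4110 is dispensable, whereas rescue only by both genes together would show that it is needed too.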